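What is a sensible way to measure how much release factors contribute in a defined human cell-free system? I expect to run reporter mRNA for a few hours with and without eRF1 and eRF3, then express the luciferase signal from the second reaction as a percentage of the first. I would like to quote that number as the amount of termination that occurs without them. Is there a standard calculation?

That percentage measures active enzyme yield, which can be a poor guide to termination. With hours of incubation, the signal decreases only modestly when both factors are missing. Meanwhile, some of the reporter appears higher on a gel, most likely because the ribosome accepts a mismatched tRNA at the stop and continues. Which form of the protein supplies the light is unresolved.

Experience differs between labs, so look at both size and activity in your own reactions. Translate an N-terminally tagged reporter with and without the factors, adding a tube without eEF2 as a no-synthesis baseline. Read half of each sample for light and blot the other half. Also digest an aliquot with RNase A, at 0.1 μg/μl for 15 minutes at 32 °C, and compare it with undigested sample on a neutral-pH gel. Upper bands that survive point to extended protein, and those that disappear indicate peptidyl-tRNA.

Keep the activity readout if omission drives it sharply down. If the signal persists without upper bands, assay peptide release directly and check for contaminating factors. If it persists with upper bands, report their share of the total reporter signal on the blot.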